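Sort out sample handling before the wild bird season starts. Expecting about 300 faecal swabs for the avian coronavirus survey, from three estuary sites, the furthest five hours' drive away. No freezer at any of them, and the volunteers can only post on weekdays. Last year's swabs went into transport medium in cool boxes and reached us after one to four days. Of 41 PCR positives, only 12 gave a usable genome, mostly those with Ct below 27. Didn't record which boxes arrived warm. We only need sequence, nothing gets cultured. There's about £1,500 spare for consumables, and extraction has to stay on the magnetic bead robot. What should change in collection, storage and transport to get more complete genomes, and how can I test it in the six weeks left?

I'll switch to swabbing straight into an inactivating RNA preservative such as DNA/RNA Shield, since days in transport medium probably cost RNA integrity. Low viral load also matters, so high-Ct samples may still fail.

- Volunteers will swab fresh, moist droppings with flocked swabs into prefilled 1 mL tubes, adding only a light coating, then shake.
- Tubes will stay shaded and go by next-day post Monday to Thursday in UN3373 packaging. Weekend samples can wait somewhere cool.
- I'll log transit times, put a temperature logger in each box, and freeze aliquots at −80°C on arrival.

I'll allow roughly £800 for preservative, tubes and swabs, £200 for loggers and £500 for testing, subject to quotes. Bleach must stay away from any guanidine-containing waste.

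In week one, I'll order supplies and confirm bead-kit compatibility. In weeks two and three, I'll spike pooled droppings with IBV vaccine to about Ct 25 and 30, comparing preservative with transport medium fresh and after four and seven days at 25°C, in triplicate. A tenfold extract dilution will reveal inhibition. In weeks four and five, I'll sequence a subset and judge by genome coverage, because short PCR targets hide fragmentation. Week six is a trial posting from the furthest site.

If the preservative extracts poorly, I'll try the kit's own lysis buffer. If only weak positives fail, I'll try shorter amplicons or capture enrichment.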